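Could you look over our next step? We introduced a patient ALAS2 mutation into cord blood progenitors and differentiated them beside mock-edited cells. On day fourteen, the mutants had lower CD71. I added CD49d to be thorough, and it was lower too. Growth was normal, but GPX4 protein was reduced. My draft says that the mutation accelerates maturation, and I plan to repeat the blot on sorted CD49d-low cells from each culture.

Your data so far justify only this sentence: "Both markers were reduced, although they may not reflect stage when heme and iron handling are disturbed." One metabolic defect can pull down CD71 and CD49d together while maturation falls behind, so the extra antibody did not give you independent confirmation. That reversal has little documentation and may differ in primary cells, which is why you should look directly.

The deciding experiment is a blinded differential count on May-Grünwald-Giemsa cytospins. Judge nuclei and cell diameter, since low heme makes cytoplasmic shade unreliable. Write whichever direction the count supports, and say so if flow disagrees.

Alongside it, grow mutants with 1 mM 5-aminolevulinic acid and examine iron with Prussian blue and a labile iron probe. If heme rises, ring sideroblasts recede and mature cells increase, you have support for a heme-dependent maturation defect.

Drop the sort. Collect mock-edited cells on several earlier days and blot a harvest that looks no older than your day-fourteen mutants. If GPX4 remains lower in the mutants, delay alone is an unlikely explanation. Any claim about acceleration would also need a time course.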